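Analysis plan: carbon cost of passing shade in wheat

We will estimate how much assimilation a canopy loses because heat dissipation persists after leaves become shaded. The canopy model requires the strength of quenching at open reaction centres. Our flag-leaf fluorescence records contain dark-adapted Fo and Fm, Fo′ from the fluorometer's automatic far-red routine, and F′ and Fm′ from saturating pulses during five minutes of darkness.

Built-in far-red can brighten the measuring beam, inflating Fo′ and understating the carbon cost. We will therefore divide far-red readings by the on/off signal ratio of an inert fluorescent standard, measured at identical settings. After subtracting photosystem I fluorescence throughout, we will calculate open-centre quenching as (Fo/Fo′ − 1) × Fm/Fo.

For each leaf, we will also regress Fm/F′ − 1 on Fm/Fm′ − 1, using only points with reopened centres. These nearly simultaneous readings give a slope estimating the open-to-closed quenching ratio. Disagreement with the direct ratio will be investigated before modelling.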